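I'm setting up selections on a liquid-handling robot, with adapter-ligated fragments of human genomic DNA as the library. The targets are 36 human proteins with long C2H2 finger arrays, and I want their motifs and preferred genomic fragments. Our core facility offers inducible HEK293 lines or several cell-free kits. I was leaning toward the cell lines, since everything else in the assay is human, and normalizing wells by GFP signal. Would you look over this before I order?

Whether a zinc-finger array enriches any motif depends strongly on where the protein was made, and this applies to genomic libraries as well as random ones. Wheat germ extract delivers for a little over half of such proteins, human lysate for under a fifth, and E. coli-based kits for about a tenth. Order the wheat germ kit.

Put your inserts behind an SP6 promoter with N-terminal eGFP, and budget 5 µL of coupled reaction for each well in each cycle. Capture for an hour at room temperature on BSA-blocked protein G beads carrying anti-GFP. Wash away the extract and template DNA, then bind your fragments for an hour in mild, zinc-supplemented buffer at pH 7 with about 140 mM KCl. Wash thoroughly before amplifying.

Equalizing GFP will not make the wells equally useful. Glow and band size reveal expression failures, but only reproducible enrichment shows that a preparation works.

The reason for the gap is unknown and its size is rough, so include a few known binders from both sources on one plate. Commission further cell lines for the proteins that fail.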